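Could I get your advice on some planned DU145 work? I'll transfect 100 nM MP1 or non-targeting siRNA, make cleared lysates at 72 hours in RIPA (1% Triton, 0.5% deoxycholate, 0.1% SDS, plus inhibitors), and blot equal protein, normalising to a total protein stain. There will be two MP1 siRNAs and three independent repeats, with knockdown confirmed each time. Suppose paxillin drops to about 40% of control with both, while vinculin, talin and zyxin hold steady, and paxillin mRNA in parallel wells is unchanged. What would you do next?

Let's start with what the band measures: paxillin that dissolves in RIPA, survives the spin and binds our antibody. If the cells had lost no paxillin at all, could we still see 40%?

One route is the pellet, since knockdown might enlarge adhesions and make paxillin harder to extract. But we would need about 60% of the normally recovered protein to become insoluble. Much of paxillin is cytosolic, its adhesion pool exchanges quickly, and Triton with deoxycholate and SDS extracts it well. We would also expect a general tightening of adhesions to take some vinculin, talin or zyxin along, and they hold steady. A shift that large and selective is unlikely.

Another route is phosphorylation, which spreads paxillin into slower bands. With a phosphorylation-independent antibody and the whole smear quantified, that should move the signal without removing over half of it.

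So we read this as a real, post-transcriptional loss of paxillin, with two siRNAs making an off-target effect unlikely, and next we ask whether it is degraded faster or made more slowly. We run a cycloheximide chase at about 48 hours, while levels are probably still falling, normalising each condition to its own starting value. Alongside, we test whether MG132 or bafilomycin slows the loss. If the half-life is unchanged, or too long for the chase, we use pulse labelling to measure synthesis and turnover. Rescue with siRNA-resistant MP1 would then secure the link.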